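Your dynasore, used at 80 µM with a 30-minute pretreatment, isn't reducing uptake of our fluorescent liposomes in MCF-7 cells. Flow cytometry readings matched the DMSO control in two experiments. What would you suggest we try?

My first suspect is serum, which binds dynasore and greatly reduces its activity. Rinse the cells, use serum-free medium without BSA, and keep the drug present throughout liposome exposure, because its effect reverses within minutes of washout. Limit uptake to 30 to 60 minutes.

The quickest diagnostic is to run fluorescent transferrin alongside, at 25 µg/mL for the last ten minutes, followed by a brief cold acid wash. Working dynasore should cut that signal by well over half. If it doesn't, make a fresh stock in dry DMSO and freeze single-use aliquots, protected from light.

If transferrin falls but the liposome signal doesn't, you may be measuring surface binding, especially with cationic liposomes. Compare with cells incubated at 4 °C. A similar signal there points to binding or dye transfer, so try heparin washes and trypsin before flow, and check by microscopy for internal puncta.

If transferrin is blocked and the 4 °C signal is low, your liposomes probably enter without dynamin, which is a legitimate result. Try EIPA at 25 to 50 µM to test for macropinocytosis.

Should your experiment require serum, dynamin-2 siRNA for 48 to 72 hours is the better approach, and it also gives you independent confirmation for publication.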